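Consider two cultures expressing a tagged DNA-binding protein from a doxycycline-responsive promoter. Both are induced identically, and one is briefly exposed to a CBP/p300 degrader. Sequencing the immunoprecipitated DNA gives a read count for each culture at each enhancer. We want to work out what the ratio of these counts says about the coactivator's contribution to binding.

Below saturation, signal is S ≈ k × A × b, where k is technical recovery, A is nuclear abundance and b is binding per molecule. Spike-ins cancel only k, leaving

S(drug)/S(vehicle) ≈ [A(drug)/A(vehicle)] × [b(drug)/b(vehicle)].

Degradation can raise A, so a ratio of 1 could be 1.25 × 0.8, concealing a one-fifth binding loss. How often A rises is unknown, so measure it by immunoblot. Saturation and cooperativity make dividing it out unsafe. Instead, titrate doxycycline separately per arm until the abundance ratio is 1, then perform ChIP. The remaining difference reflects binding.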